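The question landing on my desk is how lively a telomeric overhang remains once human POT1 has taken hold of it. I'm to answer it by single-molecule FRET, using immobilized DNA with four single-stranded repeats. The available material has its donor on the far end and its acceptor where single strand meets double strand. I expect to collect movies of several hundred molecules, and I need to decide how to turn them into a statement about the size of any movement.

Most people would fit the pooled FRET peak and quote its width, and that was my instinct too. But this complex gives a calm low peak while the majority of its molecules fluctuate. I would be describing mostly the baseline.

I'll therefore begin with the DNA we own, flush out unbound POT1, and read molecules one at a time. Frames of 100 ms will catch the subsecond spikes, and I'll require the two dyes to change in opposite directions.

Could spikes be protein leaving and returning? I'll need a bare-DNA reference, unchanged fluctuations from 1 to 50 nM free POT1, and a bound signal that lasts through half an hour of ten-fold excess competitor DNA.

Then there is size. On this substrate, POT1's largest upward swings are about twice as big with the acceptor 4.5 base pairs into the duplex. The baseline shifts too, so I'll measure it afresh. Dye effects might contribute to the gain, so any distances must wait for a dye swap. I'll order the inner-labeled strand and report its swings in FRET units.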